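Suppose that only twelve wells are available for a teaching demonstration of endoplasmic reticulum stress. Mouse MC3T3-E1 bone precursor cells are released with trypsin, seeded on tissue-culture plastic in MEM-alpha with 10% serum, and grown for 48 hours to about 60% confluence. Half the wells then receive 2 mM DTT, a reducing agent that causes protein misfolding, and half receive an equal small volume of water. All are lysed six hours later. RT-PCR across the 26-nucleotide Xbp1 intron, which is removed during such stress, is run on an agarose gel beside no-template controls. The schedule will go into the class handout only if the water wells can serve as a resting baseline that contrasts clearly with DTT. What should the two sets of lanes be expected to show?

DTT prevents disulfide bonds from forming in the endoplasmic reticulum, which activates IRE1 and removes the Xbp1 intron. Your contrast therefore depends on whether anything else would trigger that splicing in the water wells, or obscure it in the treated ones.

Trypsin and replating can stress cells, but spliced Xbp1 RNA turns over within hours, so 48 hours leaves ample time for recovery. At 60% confluence in 10% serum, they are also unlikely to have exhausted their nutrients. Their own secretory work deserves more thought, since these cells make collagen, and MEM-alpha often contains ascorbate, which promotes its secretion. However, the heavy matrix production that burdens the folding machinery develops over days in confluent, differentiating cultures. Yours will still be dividing, so that load might add a faint spliced band but is unlikely to rival DTT.

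The treated signal could fade because DTT oxidises in warm medium, allowing folding to recover. Still, 2 mM is a strong dose, splicing begins within the first hour, and recovery would require both the loss of DTT and the replacement of accumulated spliced RNA. Some unspliced product may return by six hours, but probably too little to erase the difference.

On the gel, the two products could merge if the amplicon is long. With products of around 150 to 250 base pairs, though, 26 bases is at least a tenth of the length, which concentrated agarose separates well. Spliced and unspliced strands can also pair to form a slower extra band, but that requires spliced product and would not make resting cells look stressed.

You should expect a dominant upper, unspliced band in the water lanes, perhaps with a faint lower one, and a strong or dominant lower, spliced band in the DTT lanes. The no-template lanes should lack both. I am fairly confident that the water wells will provide a clear resting baseline, so go ahead with this schedule, using a gel of about 3% agarose.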